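A yeast biologist who finds the standard stress granule markers in a centrifuge pellet will naturally assume that the granules arrived whole. Yet a protein that forms visible clusters in mildly heated cells can be missing from that pellet, probably because its association falls apart when the cells are broken.

A biochemist can be similarly reassured by the bacterial complex formate hydrogenlyase. Purified without oxygen in an atmosphere containing hydrogen, it keeps its hydrogenase activity but loses nearly all of one loosely attached subunit. In both cases, preparation removes something weakly held while the evidence of quality comes from something durable.

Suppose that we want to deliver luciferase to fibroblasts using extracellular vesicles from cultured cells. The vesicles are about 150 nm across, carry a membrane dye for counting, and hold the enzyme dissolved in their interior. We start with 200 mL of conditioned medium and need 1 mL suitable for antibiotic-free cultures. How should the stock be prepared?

Whatever removes microbes will also act on particles whose contents are merely enclosed. Such contents may escape under handling that leaves the particle countable. The dye count thus corresponds to the granule markers or hydrogenase activity, and luciferase to the missing protein. A leaky preparation could pass inspection and persuade us that these vesicles are poor carriers.

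This is only a suspicion for vesicles, but it has a close precedent. Filtering concentrated baculovirus can severely reduce delivery of free protein inside its envelope while barely lowering its gene-delivery titre, probably by shearing the envelope. Stocks filtered only while dilute deliver well.

Borrow that order as a starting point. Clarify the medium, pass it through a 0.45 µm PVDF filter, then concentrate and resuspend aseptically without filtering again. Culture a sample, since sterility is not guaranteed. If a final filtration is required, first split a stock and apply filtered and unfiltered portions at equal, non-saturating particle doses. Accept the step only if it preserves luciferase delivery to the cells.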